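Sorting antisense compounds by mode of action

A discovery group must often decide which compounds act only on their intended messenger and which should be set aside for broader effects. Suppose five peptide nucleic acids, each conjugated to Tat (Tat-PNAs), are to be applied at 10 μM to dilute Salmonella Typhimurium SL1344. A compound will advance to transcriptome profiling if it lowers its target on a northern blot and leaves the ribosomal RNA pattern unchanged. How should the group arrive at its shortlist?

The rRNA pattern of Tat-PNA-treated Salmonella depends on how the RNA is extracted. Hot formamide gives markedly shifted 23S and 16S bands, and column cleanup does not restore them. Lysozyme and RLT buffer, followed by the same columns, give normal bands. One possible explanation is that conjugate remains on the rRNA and changes its mobility.

A shortlist built on formamide preparations would thus reject useful compounds. The error would look convincing, because cells given water or free Tat yield normal bands. Scrambled conjugate produces the shift too, which could lead the group to abandon the whole chemical class. An extraction must be assessed on cells exposed to each intact conjugate at its working dose.

Set up the five candidates alongside scrambled conjugate, free Tat and water. For each, treat 4–5 × 10^6 cfu at 10^6 cfu/ml for 15 minutes. Stabilize with RNAprotect Bacteria for 10 minutes at room temperature, then centrifuge for 20 minutes at 21,100 × g and 4°C. Resuspend in TE, pH 8.0, containing 0.5 mg/ml lysozyme, and incubate for 5 minutes at room temperature, vortexing three times for 5 seconds. Mix in 3.5 volumes of RLT, add ethanol to 60%, and recover the RNA on miRNeasy columns. Retain both the enzyme and the RLT, since the combination works and the contribution of each is unresolved.

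Separate 60–100 ng per sample on 6% polyacrylamide containing 7 M urea in 1× TBE, stain with SYBR Gold, and inspect every conjugate lane against the water lane. This RNA is also adequate for northern blotting and RNA-seq, so one method serves the entire selection. Advance the candidates that lower their target and show normal rRNA in the lysozyme and RLT preparations.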